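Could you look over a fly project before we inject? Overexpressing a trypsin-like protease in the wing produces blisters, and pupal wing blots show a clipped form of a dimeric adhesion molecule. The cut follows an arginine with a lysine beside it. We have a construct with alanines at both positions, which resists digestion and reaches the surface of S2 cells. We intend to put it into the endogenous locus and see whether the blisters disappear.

I would redesign the donor so that the lysine stays and the mapped arginine becomes glutamine. Your present version might cause blisters itself through lost adhesion, for little extra resistance. Surface delivery, normal levels and even dimer formation would not rule that out.

First, characterize homozygotes without the protease transgene. Measure survival to adulthood, wing histology and blister frequency alongside wild type and nulls for each of the two genes. Matching the adhesion null disqualifies the allele, whereas matching the protease null hints that flies need some clipping.

Next, bring in the transgene and blot pupal wings together. Divide the clipped signal by the intact signal for each genotype. The fraction of excess cleavage prevented is (overexpressor − edited overexpressor) / (overexpressor − wild type). Consider editing the lysine only if much of the excess remains.

Finally, assess rescue at a stage when the edit alone leaves wings normal.

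I am extrapolating from one mammalian protein, and even the glutamine allele could be partly defective, so give that first comparison priority.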